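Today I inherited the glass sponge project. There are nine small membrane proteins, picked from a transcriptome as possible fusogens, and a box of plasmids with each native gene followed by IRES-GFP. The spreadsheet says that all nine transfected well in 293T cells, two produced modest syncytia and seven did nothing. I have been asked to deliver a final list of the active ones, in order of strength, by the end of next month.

A spreadsheet like this comes from choosing one convenient vector, taking green cells as proof of expression and scoring whatever fuses. But ribosomes start GFP independently, so I know little about how much sponge protein was made. A downstream IRES cassette can hide a weak fusogen, and even my best candidates look modest. I cannot trust the seven blanks yet.

My first job is to put all nine into the same plain backbone, with no reporter on the transcript and no tag. Tagging the inherited plasmids would only add another possible cause of failure. I have no evidence that sponge proteins suffer this effect, so I will run the old set alongside.

I need empty vector, an established fusogen and separate GFP wells, with nuclei and F-actin stained at 18 and 48 hours. The list and ranking will come from the plain constructs. I will count syncytia, average two diameter measurements for at least 30 per active construct across four wells, and apply Kruskal-Wallis and Dunn's tests. Persistent blanks will read "no fusion detected under these conditions."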